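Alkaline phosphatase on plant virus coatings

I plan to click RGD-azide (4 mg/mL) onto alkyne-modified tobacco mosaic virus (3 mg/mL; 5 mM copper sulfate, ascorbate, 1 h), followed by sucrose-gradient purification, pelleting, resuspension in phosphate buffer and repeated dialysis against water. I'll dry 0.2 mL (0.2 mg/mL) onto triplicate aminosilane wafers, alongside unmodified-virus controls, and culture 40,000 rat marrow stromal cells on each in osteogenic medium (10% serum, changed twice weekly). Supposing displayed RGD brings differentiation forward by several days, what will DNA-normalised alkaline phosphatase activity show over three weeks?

I am measuring substrate turnover by whatever active alkaline phosphatase is present at harvest, divided by a proxy for cell number. The virus and peptide have no such activity. Serum contributes some enzyme and the virus contributes RNA that might register weakly in a DNA assay, but washing and a DNA-selective dye should keep both small and similar between groups.

My first concern is leftover copper, since only the RGD virus encounters it and injured cells could mask an advantage. Free copper should be largely removed by the gradient, pelleting and dialysis, leaving what binds to the particles. Each wafer receives 40 µg of virus, or roughly 2 nmol of coat protein. Even one retained copper per subunit, released all at once into 1 to 2 mL, would give only about 1 to 2 µM. Toxicity in serum-containing medium generally takes tens of micromolar or more, and medium changes would reduce the exposure further. I don't expect it to distort the comparison.

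I also need to consider timing. The enzyme is an early marker that usually rises and then levels off or falls as mineralisation proceeds, so a culture that is ahead need not read higher on every day. If RGD did nothing, I would still see a rise on both coatings because the medium itself induces differentiation, but the curves would overlap. Better attachment alone would mainly raise total activity and DNA together.

Given the supposed advance, I expect a similar curve shifted several days earlier on RGD virus. Activity should exceed the control during the rise, roughly in the first week to ten days, and peak sooner, probably in the second week. The control should then catch up and may be higher by week three, which would be consistent with earlier maturation on RGD. Sampling every three or four days should reveal the shift.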